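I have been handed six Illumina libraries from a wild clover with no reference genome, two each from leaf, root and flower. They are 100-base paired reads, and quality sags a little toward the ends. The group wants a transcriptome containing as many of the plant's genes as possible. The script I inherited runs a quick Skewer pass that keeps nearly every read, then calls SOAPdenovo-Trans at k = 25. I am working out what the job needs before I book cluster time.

What catches my eye is that barely trimmed reads are going into SOAPdenovo-Trans. Gentle trimming preserves coverage and usually gains a few genes with Trinity or Trans-ABySS. With this assembler at k = 25, it can roughly halve recovery of the conserved genes that BUSCO looks for. Leftover errors or adapters probably disrupt its graph, though that is unproven.

First I will choose the assembler, since the trimming follows from it. Trinity is my default, but SOAPdenovo-Trans on strictly filtered reads can match or beat it at k = 21 or with multiple k-mers. I will test both settings against Trinity, remembering that multiple k-mers can cost contiguity and accuracy.

Next I will run Rcorrector on the raw reads, which helps but does not replace trimming. I will keep the originals for variant work, because correction could erase differences between gene copies if this clover is polyploid.

For SOAPdenovo-Trans, I will then run Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. This is the step that matters most, and I will not loosen it just because a quarter of the reads vanish. Trinity gets the light trim.

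Q15 is a starting point resting on narrow evidence, so I will assemble the same libraries under both regimes with my chosen assembler. I will compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are low, especially with raised GC content, I will look for adapters and trim harder before requesting more sequencing.

Finally, I will use all six libraries, both pooled and assembled separately, then merged and clustered. Merging may recover more genes but leave more redundancy, so complete and duplicated BUSCO counts will decide. Any later expression counting can use lightly trimmed reads.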